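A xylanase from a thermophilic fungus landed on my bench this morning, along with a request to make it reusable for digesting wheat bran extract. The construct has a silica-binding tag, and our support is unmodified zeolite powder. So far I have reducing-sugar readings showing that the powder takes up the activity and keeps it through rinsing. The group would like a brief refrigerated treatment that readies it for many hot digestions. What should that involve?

The tag can let go, and this mineral offers no amines for glutaraldehyde to react with. Lasting attachment therefore depends on tying xylanase molecules into a network. I would normally reach for 0.5%, but with so little time in the cold, something like half the enzyme might stay removable. Even 3% may fall short. Too little crosslinking is my bigger risk, so my default is 10%.

First, I will load about 20 µg of xylanase on each 5 mg of zeolite and rinse with 50 mM phosphate at pH 6.

Next, each pellet gets 100 µL of crosslinker. The stock needed is final volume times target concentration divided by stock concentration, which makes 40 µL of 25% glutaraldehyde, topped up with 60 µL of buffer. The tubes rotate at 4 °C for 1.5 hours and then get three 500 µL buffer washes.

Then I will deliberately try to strip the enzyme off, because surviving a rinse only shows that the tag works. An aliquot goes through three five-minute incubations in 1 M betaine, pH 6, at room temperature. Uncrosslinked particles get the same handling and ought to give up their xylanase.

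Afterwards, I will assay the input, the eluates and the solids. If activity turns up in the liquid, the network needs strengthening. If the recovered total drops, I should suspect damaged enzyme or poor diffusion. I expect clumps tens of micrometers across, which will be easy to collect but could hinder bulky xylan.

Finally, I will run successive hot digestions of real bran extract, keeping the uncrosslinked control because it might do better early on.

The basis for 10% is just a few thermostable glycosidases. With spare protein, I will cover 0.5% to 10% and adopt the weakest treatment that prevents elution while leaving good activity. A longer, warmer or more alkaline incubation would need its own titration.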